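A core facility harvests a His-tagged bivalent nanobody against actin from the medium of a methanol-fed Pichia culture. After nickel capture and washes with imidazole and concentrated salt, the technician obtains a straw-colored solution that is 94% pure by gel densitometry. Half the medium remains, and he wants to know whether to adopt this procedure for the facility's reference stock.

Gel purity counts only proteins, and Pichia-secreted products can carry tightly bound yellow pigment.

**Why did his washes leave color?**
The pigment grips the nanobody itself, and neither salt nor imidazole releases it.

**What should he change?**
Before eluting, he should wash with 20 column volumes of 1% lauryldimethylamine N-oxide (LDAO), then 30 of detergent-free buffer. Triton X-100 will not work.

**How will he recognize success?**
The eluate should be colorless, without detectable absorbance at 350–500 nm. Little loss is expected, but evidence is narrow, so he should compare yield and binding with untreated material.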